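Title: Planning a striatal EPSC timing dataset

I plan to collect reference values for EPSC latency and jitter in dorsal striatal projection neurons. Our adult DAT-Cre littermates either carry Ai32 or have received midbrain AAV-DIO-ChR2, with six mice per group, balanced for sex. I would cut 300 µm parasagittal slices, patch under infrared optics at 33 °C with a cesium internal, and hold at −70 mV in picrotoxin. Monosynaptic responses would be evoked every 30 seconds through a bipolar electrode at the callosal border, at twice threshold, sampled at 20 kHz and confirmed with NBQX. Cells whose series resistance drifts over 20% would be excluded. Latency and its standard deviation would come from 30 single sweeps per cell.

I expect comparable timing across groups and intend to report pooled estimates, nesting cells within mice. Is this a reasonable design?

The two groups differ in how they acquire channelrhodopsin, so I first ask whether that difference can reach the measurement. Expression level and opsin kinetics would matter greatly if light triggered release. Here the stimulus is electrical, and infrared optics should not appreciably activate ChR2. The opsin is therefore essentially idle. Even some off-target expression from Ai32 would have little route to changing latency, and the midbrain injection site lies far from the recorded synapses.

Could the electrode recruit dopamine axons and distort the responses? It could activate some, but their glutamate co-release is generally small in dorsal striatum relative to cortical input, and picrotoxin blocks any GABA-A component. Thirty seconds between single pulses should limit carryover from dopamine modulation. DAT-Cre knock-in alleles can reduce transporter expression, but both groups share the driver, so this defines the reference population without confounding the comparison.

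I also consider that NBQX confirms glutamatergic transmission without proving a monosynaptic connection. Disinhibited cortex can produce late polysynaptic activity, but the striatum lacks a recurrent glutamatergic network, and input relayed through cortex should arrive after the direct response begins. Stimulating at twice threshold should make that first onset reliable. Thalamic fibers may contribute, which is acceptable because the plan does not claim a purely cortical input.

As for precision, 20 kHz sampling gives 50 µs steps, contributing roughly 15 µs of rounding error, which is small beside plausible jitter of a tenth of a millisecond or more. Single sweeps preserve that jitter, while fixed temperature and the series resistance criterion limit drift over the 15 minutes. Electrode distance will affect latency, but there is no reason for it to differ by group.

I see little risk that pooling would conceal an effect of the expression method, and I am fairly confident that the design will give useful reference values for these mice and recording conditions. I would go ahead as planned, with cells nested within mice.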